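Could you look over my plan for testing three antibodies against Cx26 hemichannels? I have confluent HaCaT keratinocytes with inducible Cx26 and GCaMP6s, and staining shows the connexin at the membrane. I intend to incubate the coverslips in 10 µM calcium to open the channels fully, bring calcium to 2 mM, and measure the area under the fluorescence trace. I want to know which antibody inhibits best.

Change your incubation to 60 µM calcium first. Your area will depend mostly on a broad wave that peaks 2–3 minutes after addition, well after the initial spike. Even 20 µM can abolish this wave, perhaps by draining internal stores, so 10 µM risks leaving too little signal to rank antibodies.

1. Induce for about 24 hours.
2. Pilot 20, 60 and 100 µM calcium, each for 15 minutes at room temperature, with and without 100 µM flufenamic acid. Support for the exact threshold is slim, so adopt the level that retains the wave and separates those groups best.
3. Image each coverslip once at one frame per second, taking 20 seconds of baseline and ten minutes in 2 mM calcium.
4. Finish with about 0.4 µM ionomycin, whose peak should clearly top both earlier peaks.
5. Subtract baseline, average across cells, divide by the peak ionomycin rise, and integrate from calcium addition until just before ionomycin.

Include uninduced cells, and rank the antibodies only when unblocked controls show both phases. The area may not scale linearly with channel activity.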